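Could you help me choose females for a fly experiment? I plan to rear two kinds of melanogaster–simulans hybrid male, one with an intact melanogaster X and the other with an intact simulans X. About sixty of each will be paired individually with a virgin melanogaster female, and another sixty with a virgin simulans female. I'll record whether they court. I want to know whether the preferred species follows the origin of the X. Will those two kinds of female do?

Go ahead with melanogaster and simulans females. Your males differ by an entire X, and pure-species females can reveal the effect of that swap.

The choice of female becomes a problem when a hybrid keeps its simulans X and receives only a piece of the melanogaster X. Such a male can have an altered preference while still refusing melanogaster females, and F1 females may be needed to expose it. Neither of your genotypes is of that kind.

Collect virgins, match their ages, and run all four pairings on the same mornings, with chamber positions randomized. Use each fly once, fix the observation period beforehand, and score without knowing the male's genotype where you can.

For each genotype, calculate the fraction courting each species, with confidence intervals. Then test the interaction between male genotype and female species, which distinguishes a change in preference from a general difference in eagerness. If preference follows the X, each genotype will favor the species that supplied it. Set up the four pairings as planned.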